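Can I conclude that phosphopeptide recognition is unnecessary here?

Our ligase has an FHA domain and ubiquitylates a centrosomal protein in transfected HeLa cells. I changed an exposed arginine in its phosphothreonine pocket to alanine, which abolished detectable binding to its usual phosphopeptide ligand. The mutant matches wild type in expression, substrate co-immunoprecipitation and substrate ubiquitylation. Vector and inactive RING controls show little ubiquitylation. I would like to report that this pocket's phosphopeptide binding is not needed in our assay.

Yes, report that. Point mutants become hard to interpret when the enzyme stops working, because a damaged domain may impair a protein that could function without it. You would then delete just the domain, preserving its linker, before calling it necessary.

Your mutant still binds and modifies the substrate normally, so there is no such impairment to untangle. You have also verified that the substitution disables ligand binding and controlled for endogenous ligases. Your claim about the pocket needs no additional construct. Just specify the substrate and expression conditions.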